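A force probe is meant to press on a cell nucleus and then release it, while a dye reports membrane tension. After deep indentation with a pyramid, however, withdrawal raises the signal further, probably by stressing the cell again. With a sharpened cylinder it holds level or falls. The exact geometry of a contact can decide what kind of response you get.

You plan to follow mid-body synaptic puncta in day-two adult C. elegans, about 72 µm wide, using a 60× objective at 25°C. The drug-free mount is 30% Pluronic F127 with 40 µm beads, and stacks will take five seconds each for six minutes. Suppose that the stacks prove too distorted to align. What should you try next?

Before changing software, consider how the specimen meets its support. Forces at a contact can vary far more than its dimensions suggest. As tip shape governs the load on the cell, bead diameter governs how firmly glass grips the worm. The mechanisms differ, and your adjustment is one of spacing. Too little friction leaves adults crawling, and you might abandon a workable gel.

Your beads cut movement from about 120 µm per stack to about 24 µm, still far more than a punctum's width. Flattening adults to half their diameter or slightly less can bring it to 1–2 µm.

Switch to 30 µm polystyrene beads in the cold gel, and press evenly until the coverslip meets them. Adults tolerate this well for your six minutes, but 15 µm beads burst them. Because success differs among labs, follow a mid-body landmark in several worms first. If it still moves tens of microns, suspect a wide gap and remount on a single bead layer. Then use registration for the few microns that remain.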